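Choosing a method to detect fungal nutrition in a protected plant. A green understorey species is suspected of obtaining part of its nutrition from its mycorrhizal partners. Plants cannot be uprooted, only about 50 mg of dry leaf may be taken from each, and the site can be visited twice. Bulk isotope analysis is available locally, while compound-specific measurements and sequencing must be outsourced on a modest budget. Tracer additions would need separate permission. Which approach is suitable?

Natural-abundance bulk δ13C and δ15N, with nitrogen concentration, is the best choice, needing only about 3 to 5 mg per run.

1. On the first visit, sample at least five plants, each with three autotrophic neighbouring species at matching height and shade, since light affects δ13C.
2. Calculate enrichment against those neighbours. Higher values of both isotopes support fungal nutrition, whereas nitrogen alone doesn't demonstrate carbon gain. A local fully mycoheterotrophic plant allows a rough estimate of the fungal share.
3. Use the second visit to test seasonal consistency.

If carbon is ambiguous, outsource δ2H on the spare powder, because rhizoctonia and arbuscular partners often give little carbon enrichment. A negative result cannot exclude modest gains. Sequencing only identifies partners, while amino acid analysis and tracers are better kept for follow-up. For amino acids, compare phenylalanine and glutamic acid δ15N separately with the neighbours, since fungal organic nitrogen can raise both while their difference looks autotrophic. This remains tentative in green plants.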